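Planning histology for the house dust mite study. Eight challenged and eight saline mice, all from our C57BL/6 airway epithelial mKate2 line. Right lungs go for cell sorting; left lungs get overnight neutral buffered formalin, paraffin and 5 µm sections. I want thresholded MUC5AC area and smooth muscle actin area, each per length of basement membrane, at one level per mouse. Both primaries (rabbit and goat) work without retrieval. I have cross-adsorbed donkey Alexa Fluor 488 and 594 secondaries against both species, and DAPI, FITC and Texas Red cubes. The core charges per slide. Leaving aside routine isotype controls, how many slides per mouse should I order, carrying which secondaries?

Rabbit and goat primaries with cross-adsorbed donkey secondaries should share a section happily, provided I block with something other than goat serum. So the antibodies give me no reason to pay for two slides. What I need to settle is whether both colour channels are really free.

The epithelium contains mKate2, which the Texas Red cube will pick up. It is tempting to assume that formalin and paraffin processing will extinguish it, but fluorescent proteins can partly survive, and I have no heat retrieval step to finish the job. If MUC5AC were on 594, any surviving reporter would lie in the very cells I am thresholding. That could inflate the saline values, and epithelial thickening after challenge would stop it being a constant background I could subtract.

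I could put both markers on 488 on separate slides, at twice the cost. But smooth muscle lies beneath the basement membrane, while the reporter lies above it, and I am tracing that boundary anyway for the denominator. With actin on 594, measuring only the band below my line excludes the epithelium. At 5 µm, in airways cut reasonably transversely, there should be little overlap. I would need that band regardless, to keep neighbouring vascular muscle out of the measurement.

Does autofluorescence argue against this arrangement? Fixed lung glows particularly in green, notably from elastic fibres beneath the epithelium, which is another reason to keep actin in red. MUC5AC in goblet cells should be bright and lies away from those fibres and most red cells, so green suits it well enough.

I will order one slide per mouse, sixteen in all, with the donkey 488 secondary against the MUC5AC primary's host, the donkey 594 against the actin primary's host, and DAPI. My one precaution is to restrict actin thresholding to the subepithelial band, defined identically in both groups. I cannot say how much mKate2 will survive, but I am fairly confident that this layout works either way.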